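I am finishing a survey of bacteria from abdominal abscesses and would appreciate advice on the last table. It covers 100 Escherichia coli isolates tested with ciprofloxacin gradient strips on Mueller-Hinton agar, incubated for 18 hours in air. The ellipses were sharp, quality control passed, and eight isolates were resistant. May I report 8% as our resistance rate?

Yes, you may. I would ask for agar dilution on the susceptible isolates if you had used penicillin strips on fastidious anaerobes or anaerobically grown Capnocytophaga, where low readings can conceal resistance. Abscesses often yield anaerobes, but your table concerns a fast-growing organism tested in air against a different drug, so that concern does not carry over. Report eight of 100 as resistant, with a 95% Wilson interval of about 4% to 15%. Name the strip method and the breakpoint edition in a footnote, and the table is ready.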